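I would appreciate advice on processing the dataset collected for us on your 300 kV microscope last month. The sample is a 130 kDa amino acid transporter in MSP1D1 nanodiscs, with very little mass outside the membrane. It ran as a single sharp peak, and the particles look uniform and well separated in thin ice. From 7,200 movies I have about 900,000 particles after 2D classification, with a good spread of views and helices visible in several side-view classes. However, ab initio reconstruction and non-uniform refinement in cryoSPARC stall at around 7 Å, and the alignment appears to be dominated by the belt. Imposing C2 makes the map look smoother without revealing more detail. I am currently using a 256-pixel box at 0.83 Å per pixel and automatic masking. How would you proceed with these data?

I would first rebuild the starting model at higher resolution. Helices in 2D are encouraging, but default ab initio settings stop at 12 Å, where the belt dominates.

1. Fourier crop to 128 pixels (1.66 Å per pixel) for faster sorting, and remove duplicates.
2. Run ab initio in C1 with three or four classes, initial resolution 9 Å, maximum 5 Å, and initial and final minibatch sizes of 300 and 1,000. Repeat it and look for reproducible, separate helices.
3. Sort all particles through several rounds of heterogeneous refinement against the best map and three junk or empty-disc volumes. Keeping only 100,000 to 200,000 would be normal.
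4. Run non-uniform refinement with a 6 to 8 Å initial low-pass, since the 30 Å default erases the helices.
5. Re-extract unbinned in a 320-pixel box. Refine locally with a soft static mask around the protein, using pose priors of a few degrees and ångströms.
6. Impose C2 only if the C1 map shows it. Smoothing alone could mean the symmetry or axis is wrong.

If it still stalls, try 3D classification without alignment to separate conformations, then RELION with Blush regularisation. Leave CTF refinement until you approach 4 Å. If neither helps, I would add a Fab or enlarged nanobody before collecting more.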